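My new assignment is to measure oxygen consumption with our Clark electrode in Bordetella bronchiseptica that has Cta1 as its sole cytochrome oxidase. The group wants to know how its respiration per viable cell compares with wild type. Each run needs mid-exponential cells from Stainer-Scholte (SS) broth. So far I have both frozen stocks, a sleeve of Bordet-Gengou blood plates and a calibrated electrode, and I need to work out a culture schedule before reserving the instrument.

I should put one passage on SS agar between the blood plates and the broth. Picked directly from blood agar, this mutant may give me nothing to harvest, and I could wrongly decide that Cta1 cannot sustain a liquid culture. Coming from SS agar, it should grow at close to the normal rate. Using an electrode changes nothing about that first transfer.

My schedule starts with three days on blood agar at 37°C for the mutant and two for wild type. Both then go onto SS containing 1.5% agar and the broth's supplement, so their histories match. I will pencil in two to three days and look every morning. Three single colonies per strain will become separate shaken starters, which I will dilute to an OD600 of 0.1 and grow for the measurements.

Nobody knows why the passage helps, and support comes from just one background. Before booking, I will try equally dense inocula from each agar, with wild type alongside. I will suspect a true broth defect only if both fail, and I will sequence recovered cells against the stock to check for suppressors.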